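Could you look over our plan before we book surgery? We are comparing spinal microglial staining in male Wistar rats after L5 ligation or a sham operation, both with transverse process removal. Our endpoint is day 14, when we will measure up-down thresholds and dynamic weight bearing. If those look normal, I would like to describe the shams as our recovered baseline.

Add age-matched naive rats and measure how intensely animals react to strong forces. Day-14 shams can pass both your tests yet remain hyperalgesic on the operated side, since neither probes already painful stimuli. Evidence is limited and mixed across labs, so check your own cohort.

1. Test both hind paws preoperatively and at endpoint. Ascend from about 0.008 to 100 g, applying each filament five times, at least five seconds apart.
2. Score no response 0, contraction 1, withdrawal 2, moving away 3, and licking or biting 4.
3. Interpolate the preoperative force giving a mean of 1.2. From there to the strongest filament, integrate max(mean score − 1.2, 0) identically for both sessions.
4. Subtract baseline area from endpoint area. Zero the negatives, but inspect signed values too.
5. Claim recovery only if the sham-naive confidence interval excludes a meaningful excess, judged against naive retest variability.

If an excess remains, call the shams surgical controls or consider four weeks. Stain naive cords too, since residual surgical effects might shrink your microglial contrast, although that is unproven.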